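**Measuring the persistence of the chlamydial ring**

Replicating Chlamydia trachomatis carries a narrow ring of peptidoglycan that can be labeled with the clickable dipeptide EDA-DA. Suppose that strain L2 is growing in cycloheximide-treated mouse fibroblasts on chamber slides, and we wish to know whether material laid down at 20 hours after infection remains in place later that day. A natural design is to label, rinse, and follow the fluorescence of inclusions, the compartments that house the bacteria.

This design assumes that label leaving the ring is never replaced. In these cultures, however, usable label outlasts the rinse. Inhibition of MreB, a protein required for peptidoglycan synthesis, abolishes the ring signal within an hour, yet withdrawing the inhibitor restores it without further probe. Total fluorescence in plain medium stays level for hours, and that plateau is compatible with both a lasting ring and one under continual repair.

A stability experiment therefore requires paired chases.

1. Label for 2 hours with 4 mM EDA-DA, wash, and fix a starting sample.
2. Incubate one set of chambers for 1 hour with 75 µM A22 or 125 µM MP265 to inhibit MreB. This exposure reduces infectious yield only slightly.
3. Incubate a matched set without drug for the same hour, and fix both.
4. Wash additional inhibited chambers into medium containing no drug or probe. Fix them 30 and 60 minutes later.
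5. Attach the fluorophore and measure total signal per inclusion at constant imaging settings. Mean intensity is unsuitable because growth alone reduces it.

Other additives do not provide the block. Unlabeled D-Ala-D-Ala and ampicillin diminish labeling without ending it, and the signal recovers even in an excess of the unlabeled dipeptide. D-cycloserine increases relabeling.

Recovery in step 4 shows that stored or recycled label is available. Its absence is uninformative alone, because label may have escaped or synthesis may not have resumed. In that event, verify restart with fresh probe, and continue to treat the drug-free curve as net retention if the two chases differ.

Why the inhibited ring fades remains unsettled. Retained probe may conceal fast normal turnover, or interference with MreB may cause a fairly stable ring to be dismantled. Since this procedure cannot separate the two, present the drug-free result as net label retention and the drug-dependent decline as loss under MreB inhibition.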